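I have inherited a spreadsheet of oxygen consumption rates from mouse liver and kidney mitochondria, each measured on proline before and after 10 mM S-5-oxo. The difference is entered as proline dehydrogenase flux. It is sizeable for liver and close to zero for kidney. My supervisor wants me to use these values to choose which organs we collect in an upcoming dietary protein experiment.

Each difference reflects two things: how much respiration the enzyme supports, and how well the inhibitor works in that organ. At 10 mM, S-5-oxo suppresses liver respiration on proline while essentially sparing kidney. If I rank organs by this column, I may discard kidney merely because the drug fails there.

I need to rebuild the column using tetrahydro-2-furoic acid (THFA), which acts in both. I'll give each preparation 5 mM proline and 2 mM ADP, leave out other substrates, and subtract the rates at 2, 5 and 10 mM THFA from the vehicle rate. Proline has to be identical throughout, since it competes with the inhibitor.

Because inhibition may be incomplete, I won't call even that difference total flux. I'll check it against enzyme activity in alamethicin-permeabilized mitochondria, using equal doses of the two compounds. That also lets me test a tissue effect that has had little independent confirmation.

If kidney shows a dose-dependent THFA response, it goes on the collection list.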